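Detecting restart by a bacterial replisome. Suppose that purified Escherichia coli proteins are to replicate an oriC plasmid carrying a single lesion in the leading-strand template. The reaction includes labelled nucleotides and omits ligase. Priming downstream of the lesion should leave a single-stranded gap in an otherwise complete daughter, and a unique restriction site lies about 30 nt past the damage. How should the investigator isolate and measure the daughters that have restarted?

Most people would first cut at the nearby site and count all the full-length DNA that remains. The reasoning is that a site within a gap escapes cleavage, but other molecules may escape too. In ligase-free reactions with budding yeast proteins, some lagging-strand daughters survive BamHI cutting 20 nt past a pyrimidine dimer, so resistance overestimates restart. Whether a bacterial reaction with a different primase behaves likewise has to be checked, and the nascent strands provide the check.

Begin by cutting the labelled products close to the origin to detach the other fork's arm. Purify full-length DNA from a gel and treat it with the enzyme that cuts near the lesion. To remove unreplicated methylated template, include 1 μL of DpnI diluted 1:25 for the last 5 min.

The essential step is native electrophoresis followed by a denaturing second dimension. A re-primed daughter separates into a stalled strand and a restart strand. A lagging-strand daughter separates into Okazaki fragments. Require that stalled and restart strands disappear both with lesion-free template and in a separate reaction lacking origin firing. Omitting DnaA serves here as omitting Mcm10 does in yeast. These observations suffice to demonstrate re-priming.

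If cleaner material is needed, the yeast digest is the first thing to try. It uses sites from about 20 to 85 nt past the lesion, with 1 μL each of BamHI, PmlI and AgeI-HF in 1X CutSmart at 37°C for 1 h. In yeast reactions it removes nearly all contamination and leaves restart strands, whether through greater reach or more chances to cut. Any gap ending before the farthest site is lost, making the signal a lower bound, and bacterial gaps need not match that window.

Compare the near enzyme, a triple dose, the farthest enzyme and all three on portions of one sample. Choose the treatment that clears Okazaki fragments and preserves the most restart signal.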